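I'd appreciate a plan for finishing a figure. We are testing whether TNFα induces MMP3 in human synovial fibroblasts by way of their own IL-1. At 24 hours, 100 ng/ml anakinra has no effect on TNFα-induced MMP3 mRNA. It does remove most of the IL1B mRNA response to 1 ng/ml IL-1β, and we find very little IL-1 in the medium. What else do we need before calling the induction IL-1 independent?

You need evidence that anakinra can block IL-1-driven MMP3. That gene might saturate far below the dose IL1B requires, leaving it fully induced by residual signaling. Low secretion is little reassurance, because tens of picograms per milliliter can drive sensitive genes.

First, titrate IL-1β and read both transcripts at 24 hours, going below 1 pg/ml if MMP3 has not reached baseline.

Second, convert your inhibited IL1B value into an equivalent ligand dose using its curve, and see how much MMP3 that dose induces.

Third, and most important, escalate anakinra against an IL-1β dose that maximizes MMP3 and covers likely endogenous exposure. Adopt a nontoxic concentration that leaves MMP3 near baseline.

Fourth, build the figure from vehicle, TNFα and IL-1β, each with and without that concentration.

Finally, silence IL-1α and IL-1β and measure their proteins in lysates and supernatants, remembering that incomplete silencing can miss dependence too.

Claim receptor independence in these conditions only if the TNFα response persists while the IL-1β control is blocked. If that control fails, state that adequate blockade was not shown and IL-1 may contribute.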